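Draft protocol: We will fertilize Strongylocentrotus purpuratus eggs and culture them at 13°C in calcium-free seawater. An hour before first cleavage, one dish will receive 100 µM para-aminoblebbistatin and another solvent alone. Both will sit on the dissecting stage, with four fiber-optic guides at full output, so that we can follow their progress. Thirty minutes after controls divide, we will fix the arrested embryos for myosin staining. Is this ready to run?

Comments: The sample being watched is also the sample being collected, and its condition depends on a compound staying active throughout. Watching puts energy into a specimen. If that disables the compound, the suppressed process can restart although nobody has changed the medium.

Here the treated dish would spend about ninety minutes under intense lamps. You would risk fixing contracting rings and divided cells, then describing them as the arrested state.

Despite its reputation for photostability, para-aminoblebbistatin can lose its hold on these embryos after only 5–7 minutes of such light, without washout. The drug is probably inactivated, though heat may contribute. Furrowing begins promptly and can go to completion. Please revise as follows before running.

1. Add the stock to calcium-free seawater while vortexing rapidly, to give 100 µM, and treat at the planned time.
2. Put the treated dish under foil at 13°C, away from the stage.
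3. Follow cleavage in the solvent dish.
4. To check the arrest, withdraw 200–300 µL, look briefly with dim transmitted light, and discard it. Elongation or slight equatorial flattening is normal.
5. Fix embryos from the unexposed culture under dim light.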